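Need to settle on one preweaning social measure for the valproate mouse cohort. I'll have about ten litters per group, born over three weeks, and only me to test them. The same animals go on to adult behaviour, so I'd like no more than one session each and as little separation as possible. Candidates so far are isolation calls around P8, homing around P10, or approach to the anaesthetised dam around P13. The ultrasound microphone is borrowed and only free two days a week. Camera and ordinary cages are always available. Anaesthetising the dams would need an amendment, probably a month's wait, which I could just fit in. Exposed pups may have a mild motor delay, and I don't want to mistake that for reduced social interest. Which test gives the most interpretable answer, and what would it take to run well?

I'd use homing at P10, run as a short-distance choice between home and clean bedding. You can test every litter at the same age without an amendment, and preference is less sensitive to motor delay than latency is. It measures attraction to nest odour, so describe it that way.

Use a clean cage with equal amounts of each bedding on either side of a neutral strip about 4 cm wide, so that even a poor crawler can reach both. Mesh over the top gives an even grip. Keep the floor near 30 °C, use home bedding unchanged for four or five days, and counterbalance sides. Take one pup at a time from the dam, place it along the strip and film for three minutes. Weigh it and time its righting reflex afterwards, and it should be home in about five minutes. Two pups per sex makes roughly half an hour per litter.

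Make the primary outcome time over home bedding as a proportion of time over either bedding, scored blind, with litter as the experimental unit. Report first choice, crawling speed and pups that never choose separately. Slow pups with a normal preference suggest motor delay, while mobile pups with a weak preference suggest reduced attraction or poorer smell.

Pilot on one or two spare litters, check for births daily, and schedule cage changes around testing. If too few pups move, shift the whole cohort to P11 or P12. Bedding from another nursing litter in place of clean bedding tests familiarity more specifically, but expect a weaker preference.

Isolation calls depend least on walking and would win if you could get the microphone daily, but two days a week would scatter test ages while calling is changing rapidly. Approach to the dam is only worth the amendment if your question is specifically about the mother, and it still has the motor confound.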